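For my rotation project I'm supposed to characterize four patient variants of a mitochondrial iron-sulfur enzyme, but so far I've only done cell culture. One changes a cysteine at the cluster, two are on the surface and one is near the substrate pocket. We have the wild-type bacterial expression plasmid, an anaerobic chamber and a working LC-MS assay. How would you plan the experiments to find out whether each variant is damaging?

I'd make all four variants by site-directed mutagenesis and compare their folding, cluster content and activity with wild type. While you sequence the plasmids, practice purifying wild type with someone who knows the chamber, since oxygen damage can easily mimic a mutation.

Purify each variant anaerobically, ideally three times, with wild type alongside. Compare soluble and pellet fractions on a gel, then check folding by gel filtration and thermal shift. Record a UV-visible spectrum and measure iron per protein with ferene, both before and after any reconstitution, which can hide poor cluster binding.

Measure initial rates by LC-MS with substrate near Km and at about ten times Km, including a no-enzyme blank. Express activity per protein and per cluster to separate poor loading from poor catalysis.

The cysteine variant will probably lose some or all of its cluster, so start there. If it purifies with little cluster, count that as a defect even if reconstitution restores much of its activity. The pocket variant deserves a full substrate curve. The surface variants may look normal, so also test their activity after 30 minutes at 37 °C.

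Normal behavior in a tube doesn't establish that a variant is benign, because mitochondrial import, cluster loading, turnover or partner binding could suffer. For those variants, or any you can't purify, use your cell culture experience to test protein levels and rescue in knockout or knockdown cells. Keep expression near native levels, as overexpression masks mild defects.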